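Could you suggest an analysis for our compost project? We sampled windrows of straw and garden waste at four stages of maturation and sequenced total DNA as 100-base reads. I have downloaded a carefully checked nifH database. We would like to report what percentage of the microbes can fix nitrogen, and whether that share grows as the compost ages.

Most people would count nifH and stop. However, short fragments of other proteins can match even excellent references, inflating the percentage and distorting its trend. Count nifD and nifK too, since nitrogenase needs all three.

For each gene, calculate hits ÷ length ÷ mean copies per carrier, and divide by the average hits ÷ length of several universal single-copy genes. Report a rise only if all three agree in level, source lineages and direction. Otherwise, recalculate from their shared lineages. If differences persist, show all estimates and tentatively prefer the lower, taxonomically credible ones.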